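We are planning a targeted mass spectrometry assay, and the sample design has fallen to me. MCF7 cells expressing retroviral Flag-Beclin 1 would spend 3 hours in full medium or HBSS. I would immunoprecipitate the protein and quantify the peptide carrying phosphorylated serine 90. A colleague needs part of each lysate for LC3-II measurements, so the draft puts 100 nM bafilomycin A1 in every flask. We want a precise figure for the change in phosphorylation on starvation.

A phosphopeptide measurement records the phosphate on a site, regardless of which stimulus put it there. In fed MCF7 cells expressing Flag-Beclin 1, 3 hours with 100 nM bafilomycin is itself a stimulus for S90 phosphorylation. The modification happens in the cell, so replacing a blot with a mass spectrometer won't remove it. With the draft design, I could get a very precise underestimate of the starvation response.

The fix has to come at the culture stage.

1. I'll grow four flasks per biological replicate, covering full medium and HBSS with either bafilomycin or matched vehicle.
2. I'll lyse them together with phosphatase inhibitors and set aside my colleague's aliquots before the Flag pull-down.
3. I'll digest the recovered protein, add equal amounts of isotope-labeled standards to each sample and randomize the injection order.
4. I'll divide the amount of S90 phosphopeptide by total Beclin 1, estimated from unmodified peptides elsewhere in the protein.
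5. I'll divide that ratio in starved vehicle cells by the ratio in fed vehicle cells. This gives the fold change we want.
6. I'll compare fed bafilomycin cells with fed vehicle cells to report the drug's own effect separately.

My colleague benefits too, since flux requires the difference in normalized LC3-II between treated and untreated cells in each medium.

I shouldn't expect zero in the fed vehicle flask. MCF7 cells expressing Beclin 1 from a retrovirus show S90 phosphorylation in normal medium, possibly because expression is high. That baseline has to be measured, and the treated flask can't stand in for it.

I'll book instrument time for all four conditions and calculate our starvation figure from the two that received no drug.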